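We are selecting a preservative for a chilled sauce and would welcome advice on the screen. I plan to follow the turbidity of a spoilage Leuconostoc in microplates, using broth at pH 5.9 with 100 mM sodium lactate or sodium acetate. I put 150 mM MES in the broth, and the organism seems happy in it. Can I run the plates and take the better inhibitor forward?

Vary the MES first, or you may choose a preservative whose strength depends on something your sauce lacks. Buffers can amplify acid inhibition without affecting growth alone. The limited evidence concerns phosphate, so MES needs checking. Test both salts and preservative-free broth at 0, 10, 50 and 150 mM MES, all starting at pH 5.9. Subtract blanks and divide by the preservative-free reading at each level. Choose using the lowest level that holds pH within about 0.3 units, provided its neighbors agree. Otherwise, report the levels separately with final pH.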